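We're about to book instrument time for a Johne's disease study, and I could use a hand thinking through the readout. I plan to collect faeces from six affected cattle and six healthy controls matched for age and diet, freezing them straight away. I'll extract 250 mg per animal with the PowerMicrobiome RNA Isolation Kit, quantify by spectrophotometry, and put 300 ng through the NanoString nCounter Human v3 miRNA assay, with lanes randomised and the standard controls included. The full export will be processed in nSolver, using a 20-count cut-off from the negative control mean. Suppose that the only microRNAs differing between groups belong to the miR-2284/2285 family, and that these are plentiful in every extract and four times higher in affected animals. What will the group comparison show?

Suppose the run finishes with good positive controls, low negatives and successful ligation controls, yet misses the fourfold difference. Those controls show that the chemistry and counting worked on synthetic targets. They cannot show whether the panel contains a probe for the molecules that differ.

Working backwards, nSolver can compare only what was counted, and nCounter counts only microRNAs that are ligated to a tag through a sequence-specific bridge and then bound by matching probes. Using a human panel on cattle is reasonable for many microRNAs, because their mature sequences are often identical. The miR-2284/2285 family, however, is ruminant-specific and has no human counterparts on the panel. Its members can be extracted in abundance and still be washed away uncounted. Chance cross-hybridisation is unlikely to give a useful signal, and any such counts would carry a human microRNA's name. Neither exporting everything nor lowering the 20-count cut-off can recover them, so this failure is close to certain.

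An indirect signal is conceivable, since extra family members could displace other RNA from the fixed 300 ng input and lower the remaining counts in affected animals. That would require the family to make up a substantial share of the total mass. Faecal RNA is mostly microbial and ribosomal, so even plentiful host microRNAs are a small fraction, and content normalisation would largely remove a uniform shift anyway.

The comparison will therefore show no real difference between groups. Conserved microRNAs that clear background will look similar, apart from chance hits, and the miR-2284/2285 family will be absent from the export, making the result a false negative. Before booking, switch to small RNA sequencing mapped to bovine annotations, with enough depth to allow for microbial reads and with care over reads matching several family members. If this family is already the target, bovine-specific RT-qPCR or a custom probe set would also work.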